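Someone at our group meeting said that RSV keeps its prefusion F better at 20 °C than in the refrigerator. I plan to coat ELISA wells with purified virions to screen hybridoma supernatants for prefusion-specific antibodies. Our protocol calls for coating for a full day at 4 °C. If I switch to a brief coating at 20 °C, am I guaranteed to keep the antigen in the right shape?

No. That is the first alternative to try, but it is unproven for coating, and the cold stability of purified or plate-bound virions is unsettled.

The advice comes from cold-sensitive clinical RSV in suspension. There, a day at 4 °C removes over half of the prefusion signal and essentially all infectivity while leaving total F unchanged. At 20 °C, infectivity is largely preserved, but prefusion signal is only partly preserved. A similar loss in your wells would weaken the very hits you want.

Coat matched wells for a day at each temperature, and add a set coated in PBS at 20 °C for one to two hours. Use freshly applied, unstored virus as your baseline. Probe separately with AM22 for prefusion F and palivizumab for total F, then normalize AM22/(AM22 + palivizumab) to baseline.

Keep your protocol if the refrigerated wells stay near that reference. Cold damage would appear as weaker AM22 binding with steady palivizumab binding. If you see that and the brief coating does better, screen your supernatants on plates coated briefly at 20 °C.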